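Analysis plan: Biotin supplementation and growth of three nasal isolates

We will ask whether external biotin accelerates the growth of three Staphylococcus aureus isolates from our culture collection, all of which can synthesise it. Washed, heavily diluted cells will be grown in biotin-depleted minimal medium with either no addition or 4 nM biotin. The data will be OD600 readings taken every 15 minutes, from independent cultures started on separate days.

The primary comparison will be made at 30°C, with secondary comparisons at 37°C and 45°C. Testing only the 37°C optimum could miss a benefit, because biotin synthesis may not limit growth there even when supplementation helps cooler cultures.

We will fit ln(blank-corrected OD) against time during exponential growth and calculate doubling time as ln2/slope. Treatments will be compared within each temperature, without pooling, and any null result will apply only to that temperature and medium. Because findings differ among laboratories, we will verify the temperature dependence in each isolate.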